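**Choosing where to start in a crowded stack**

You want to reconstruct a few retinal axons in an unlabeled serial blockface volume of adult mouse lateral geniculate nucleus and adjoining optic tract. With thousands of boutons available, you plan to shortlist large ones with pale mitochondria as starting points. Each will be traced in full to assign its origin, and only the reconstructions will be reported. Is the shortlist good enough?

Yes. Trouble arises when appearance alone supplies a retinal count, because interneuron dendritic terminals in this tissue overlap retinal boutons in size and some have pale mitochondria. Labs differ in what they find, so for such a count you would check your own pale boutons for incoming synapses and remove the recipients.

Here, tracing decides each origin, and the shortlist is never presented as a retinal count. An interneuron terminal on it costs only some tracing time. Pick your large, pale starting points and begin reconstructing.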